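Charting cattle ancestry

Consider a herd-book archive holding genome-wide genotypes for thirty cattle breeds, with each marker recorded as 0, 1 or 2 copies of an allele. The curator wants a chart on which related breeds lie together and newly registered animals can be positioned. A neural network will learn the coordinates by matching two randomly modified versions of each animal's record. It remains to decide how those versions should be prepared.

Prepare them chiefly by unmarked one-allele changes. Give every version its own probability, uniform between 0 and 0.99, of changing each marker. A selected homozygote turns heterozygous, and a selected heterozygote turns into either homozygote with equal chance. These rates need not be biologically realistic. Apply any masking second.

Masking by itself appears safer because it falsifies nothing, yet it can roughly quadruple misclassification of new animals, however heavily applied. The suspected reason is that intact markers betray individual identity. Since support is limited, confirm the advantage on cattle excluded from training.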